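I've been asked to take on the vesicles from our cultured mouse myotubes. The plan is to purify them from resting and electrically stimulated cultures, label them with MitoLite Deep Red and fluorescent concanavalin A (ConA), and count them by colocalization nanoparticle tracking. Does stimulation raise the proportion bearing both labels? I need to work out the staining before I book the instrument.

A single dye cocktail would save pipetting, but it could make both conditions look empty of double positives. With vesicles from JAr cells or bovine follicular fluid, putting this pair in together all but erases the MitoLite signal in particle tracking. Letting MitoLite go first keeps around two thirds or better of each population. Whether myotube vesicles behave alike is unconfirmed, so I'll adopt that order and verify it.

After titrating each dye separately, I'll put 1 µL of MitoLite working solution into 10 µL of vesicles at about 1 × 10¹⁰ particles/mL. My starting guess for the wait is an hour, dark and at room temperature. Next comes 1 µL of ConA, initially 480 nM, with no wash. At the two-hour mark I'll dilute to 1 mL with PBS and measure.

For each color, I'll compare fluorescent concentration over scatter concentration with a matched one-dye aliquot. A gap larger than replicate spread would mean I'm undercounting overlap, and I'd try less ConA first. Both culture conditions will get the same MitoLite-first schedule.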